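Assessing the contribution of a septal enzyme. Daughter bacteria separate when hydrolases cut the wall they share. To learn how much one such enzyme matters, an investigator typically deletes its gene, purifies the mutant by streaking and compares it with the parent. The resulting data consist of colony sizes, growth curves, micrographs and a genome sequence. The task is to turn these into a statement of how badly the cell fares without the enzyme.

Such data describe the mutant on the day it was measured. An amidase mutant that starts out growing poorly in very long chains can become much healthier within about five passages, although whole-genome sequencing finds no suppressor. Severity must therefore be established by comparing fresh isolates with their own descendants.

Begin by freezing several independent mutants as soon as they appear, taking care to include small or tacky colonies. Count passages from the start of construction. If no early stock exists, make the deletion again. Record growth, texture and cell morphology at once, using solid medium first because the most impaired isolates may not grow in liquid.

Next, transfer the mutants and parent at least five times, continuing until you match the history of your working culture. Freeze samples along the way. Revive early and late stocks with as little growth as possible and examine them side by side.

Measure the full distribution of chain lengths, clumps included. Short chains may be present throughout, so the informative change is the disappearance of the longest. Gently prepared light microscopy samples are best, because clumped chains can be missed in electron micrographs. Assess each trait independently, since motility may remain absent while growth recovers.

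Finally, sequence both stages and complement the deletion. These controls search for secondary mutations and link the defects to the gene, but cannot show that the original severity survived.

Where the phenotype weakens, report both states with passage numbers and take the earliest as the best estimate. Where independent isolates match their descendants, later cultures are acceptable for those traits. Even the first colony may have adapted, a possibility that inducible depletion can probe. Lacking early data, describe the strain as passaged, say that the initial defect may have been greater, and do not infer redundancy from mildness alone.

The evidence for this behaviour is qualitative and limited to one species. Its mechanism is unresolved, and there is no established correction factor or safe passage number.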